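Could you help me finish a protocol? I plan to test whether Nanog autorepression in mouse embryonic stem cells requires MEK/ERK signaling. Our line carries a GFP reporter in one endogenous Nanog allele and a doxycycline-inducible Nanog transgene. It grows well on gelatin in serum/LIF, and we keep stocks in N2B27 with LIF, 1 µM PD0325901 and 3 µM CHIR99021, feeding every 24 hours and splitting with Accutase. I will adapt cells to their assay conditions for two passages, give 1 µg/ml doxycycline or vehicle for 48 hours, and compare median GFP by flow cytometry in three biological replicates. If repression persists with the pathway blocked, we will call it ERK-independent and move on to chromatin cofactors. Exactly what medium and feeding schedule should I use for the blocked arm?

The obvious choice is our 2i/LIF stock medium, but against serum/LIF it changes the base medium and GSK3 activity as well as MEK. Lost repression could then have several causes, so we are better off adding PD0325901 alone to serum/LIF.

Suppose GFP still falls with doxycycline. We would want to call that ERK independence, but an incomplete block would look identical. Although 1 µM PD0325901 normally suppresses ERK well, healthy stocks don't establish that it does so in serum with extra Nanog. MEK inhibition relieves negative feedback upstream, and Nanog induction might increase autocrine FGF signaling, so ERK activity could recover between feeds specifically in the induced cells. Nothing we know excludes that risk, and it would send us after chromatin cofactors prematurely. More frequent feeding should limit the buildup of secreted ligand, but we still need to measure the block.

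Could we instead miss real repression? GFP is stable, but 48 hours allows several divisions to dilute it. MEK inhibition will raise baseline Nanog, so we compare each induced culture with its own vehicle control, after two passages have let that baseline settle. Direct effects of doxycycline are unlikely at this dose.

For the blocked arm, let's use our usual serum/LIF on gelatin with 1 µM PD0325901 and no CHIR99021, against serum/LIF with matched DMSO. We feed daily through the two adaptation passages, then completely replace the medium in all arms at 0, 12, 24 and 36 hours of induction, adding inhibitor, doxycycline or their vehicles fresh, and run flow at 48 hours.

Our one precaution is to blot phospho-ERK and total ERK from parallel wells of all four conditions, lysed directly just before the 24-hour feed and at 48 hours. We call repression ERK-independent only if phospho-ERK stays near background in the cells given both inhibitor and doxycycline. If it returns, we raise the inhibitor dose and repeat before moving on. We can be moderately confident that this schedule will hold the block, but whether repression survives it is an open question.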